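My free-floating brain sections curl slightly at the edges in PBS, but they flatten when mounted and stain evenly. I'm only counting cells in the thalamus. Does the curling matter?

No, slight edge curling is common in free-floating sections and won't affect your counts. The thalamus is well away from the edges, and your sections mount flat and stain evenly, so carry on as you are.

If they ever become fiddly to mount, float them onto the slide from a dish of PBS and ease the edges out with a fine brush before drawing off the liquid.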